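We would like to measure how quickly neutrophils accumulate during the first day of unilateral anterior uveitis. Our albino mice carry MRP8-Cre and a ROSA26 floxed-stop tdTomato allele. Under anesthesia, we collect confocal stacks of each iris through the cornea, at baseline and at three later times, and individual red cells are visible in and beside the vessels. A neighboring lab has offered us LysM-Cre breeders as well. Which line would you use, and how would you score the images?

A confocal stack is built by exciting one spot at a time and rejecting most out-of-focus light, so each labeled cell appears at its own position in the iris.

Driver choice becomes troublesome when a luciferase reporter is read as total light over the eye of an intact mouse. Surrounding tissue then contributes a large, variable background, and MRP8-Cre can miss neutrophil-rich uveitis that LysM-Cre reveals. You are resolving single cells in optical sections, so any reporter in the eyelids or facial skin stays out of your counts.

Stay with MRP8-Cre, the usual choice for neutrophils. LysM-Cre would also label many resident macrophages and make scoring harder.

Fix the laser power, detector gain and stack depth, and sample comparable iris fields at every visit. Have someone unaware of the eye's treatment count extravascular red cells per tissue volume. Plot those densities against time for both eyes, treating the mouse as the replicate. Finally, stain some irises for Ly6G at the endpoint to confirm that the counted cells are mostly neutrophils.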